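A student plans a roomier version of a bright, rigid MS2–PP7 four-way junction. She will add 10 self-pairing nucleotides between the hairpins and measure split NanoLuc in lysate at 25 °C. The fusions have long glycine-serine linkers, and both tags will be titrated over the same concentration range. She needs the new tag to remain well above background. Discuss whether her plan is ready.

Too much RNA would distribute the reporter halves among different molecules, but her titration will reveal that.

The weakness lies in extending a structured connection between components that must touch. Each helical step changes their relative bearing, so success depends first on the fraction of a turn added and then on the gap.

Multiplying ten by 33 degrees suggests a reassuring 330. However, these nucleotides form both strands, giving five pairs and about 165 degrees. The halves will probably face apart, and she may wrongly decide that the junction tolerates no enlargement.

Here roughly 8 added nucleotides act as a half turn, with a loss of signal that flexible linkers cannot rescue. Roughly 18 act as a full turn and give reduced but real signal. She should centre her design on +18 and fold the whole tag to verify about nine extra pairs. Since the angles are approximate, she should screen additions from 0 to 22 at matched RNA amounts and choose the top of the rebound.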